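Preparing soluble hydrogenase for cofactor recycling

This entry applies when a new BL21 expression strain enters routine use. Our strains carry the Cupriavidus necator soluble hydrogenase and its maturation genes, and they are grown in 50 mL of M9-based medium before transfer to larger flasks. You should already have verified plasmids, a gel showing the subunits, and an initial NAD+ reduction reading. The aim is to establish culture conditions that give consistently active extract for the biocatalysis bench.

1. Estimate nickel demand. Divide expected yield in mg/L by mass in kDa, so 20 mg/L of a 200 kDa complex requires 0.1 µM. This is only a minimum, because BL21 imports nickel poorly.

2. Read the plasmid map. With HypA and HypB, begin at 1 µM NiCl2, with or without a permease. Without those insertion proteins, higher doses rescue only some activity. The permease HoxN1 gives a two- to threefold gain that extra nickel cannot replace.

3. Induce slowly, since IPTG may yield inactive soluble enzyme. Use M9 with 0.1% glucose, 2% glycerol, 0.8% lactose, 5% LB, 100 µM ferric ammonium citrate and 1 µM riboflavin. Grow at 22–25°C for 36–40 hours. Sample several harvest times, because a few extra hours can cost most of the activity as subunits separate.

4. Titrate nickel, which is the step that settles the recipe. Run 0, 0.3, 1, 5, 25, 100 and 500 µM in triplicate and record growth. Borrowed doses are unreliable. The IPTG-induced regulatory hydrogenase can benefit up to 100 µM even with a permease, whereas 25–100 µM is useless or harmful for our enzyme, especially with HoxN1. The reason is unknown.

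5. Lyse under argon with 50 mM succinate to protect the enzyme. Assay H2-dependent NAD+ reduction, including 5 µM NADH to eliminate the lag.

6. Put the cultures on a common scale by calculating U/mg as (ΔA340 per minute × assay volume in mL)/(6.22 × path length in cm × mg protein).

7. Adopt the lowest dose that attains maximum activity. Expect roughly 2–3 U/mg, or 4–7 with HoxN1. If values fall far short, review nickel, induction, harvest and lysis together.

8. Recheck after changing strain or medium. Findings vary among labs, and both 1 and 100 µM rest on limited evidence. Rich medium or reliance on host maturation proteins may demand far more than 1 µM.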